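# Methylation on one strand only partly protects a site from Eco72I

When you predict an Eco72I digest or use one to verify CpG methylation, it is natural to expect one methyl group beside the cleaved bond to block the site. Instead, hemimethylated DNA is partly cut. Short single-site duplexes digested with 1.8 units per pmol DNA for 16 hours at 37 °C give this pattern on a denaturing gel:

- Unmethylated DNA is completely cut.
- Hemimethylated DNA is partly cut, whichever strand is methylated.
- Fully methylated DNA is almost completely resistant.

Protection comes from 5-methylcytosine at the site's central CpG, and each strand's methyl group contributes. Expect roughly half of hemimethylated DNA to be cut, though that fraction is less certain than the pattern. Cutting therefore doesn't prove that a site was unmethylated, and a purified uncut band can still contain hemimethylated DNA. How a single methyl group produces partial digestion isn't established. Don't assume that it means double-strand breaks, since nicking one strand can look the same on a denaturing gel.

Partial cutting occurs in more than one flanking context. The unmethylated and fully methylated outcomes also hold for DNA of about 150 bp with several sites. Don't assume the same hemimethylated response with longer DNA, other doses or times, or other enzymes, including BbrPI, which recognizes the same site.

1. Anneal synthetic oligonucleotides into unmethylated, top-methylated, bottom-methylated and fully methylated control duplexes for each flanking context in your target.

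2. Digest the controls alongside an aliquot of your sample and its unmethylated counterpart. The conditions above, followed by a 20% polyacrylamide gel containing 8 M urea, distinguish the three methylation levels in short duplexes.

3. Before quantifying, measure the fraction of hemimethylated control cut, h, at your sample's units per site and digestion time. If you plan to use a native gel, run the controls on both gel types, since nicked duplexes would look intact without urea. If cutting appears only with urea, read samples on denaturing gels.

4. To cross-check DNA that has MspJI sites, use MspJI at 0.45 units per pmol. Cutting confirms methylation without proving that both strands carry it.

5. Allow for partial cutting when you interpret the Eco72I digest. For one site, the cut fraction is approximately C = N + hH, where N and H are the unmethylated and hemimethylated fractions. Provided the unmethylated control is completely cut and h applies to your sample, the incompletely methylated fraction lies between C and C/h. Accept the DNA as methylated on both strands only if C/h is within your tolerance.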